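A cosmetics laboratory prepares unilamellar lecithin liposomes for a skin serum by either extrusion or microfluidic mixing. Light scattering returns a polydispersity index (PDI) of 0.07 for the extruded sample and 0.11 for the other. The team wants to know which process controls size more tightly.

A small liposome's scattering grows roughly as its membrane area squared, so large ones dominate the signal. PDI is then extracted from a faint bend in that signal's correlation decay. It follows that small particles can hide while a few clumps raise the index, potentially reversing these two processes. Even 0.07 does not establish narrowness, and its square root is no dependable width.

X-ray fringes, however, fade directly as radii diverge. Check both samples for mixed shapes by cryogenic electron microscopy, fit small-angle X-ray curves with a vesicle model, and prefer the smaller ratio of radius standard deviation to mean radius.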